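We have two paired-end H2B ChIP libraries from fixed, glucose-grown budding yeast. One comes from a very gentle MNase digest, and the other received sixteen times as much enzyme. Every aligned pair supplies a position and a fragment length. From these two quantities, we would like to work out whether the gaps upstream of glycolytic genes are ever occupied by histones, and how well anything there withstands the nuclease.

Start with what each particle leaves behind. Under gentle digestion, a stable nucleosome yields about 147 bp plus some linker, whereas a fragile one is already cut inside and yields less than 140 bp. A 140–200 bp profile therefore omits it.

Let s and m be local short and mononucleosomal counts, with library totals S and M. Combined coverage is (s + m)/(S + M), which equals f(s/S) + (1 − f)(m/M), where f = S/(S + M). Since f may be only a few percent, the second term dominates and the trough remains.

We therefore isolate the first term and drop its small weight, giving x = 1,000,000 × s/S. Locate peaks using x from the gentle digest. To exclude ordinary breakdown products, require at least five fragments and either no overlapping ordinary nucleosome or s/S ≥ 4m/M.

More enzyme destroys fragile particles while releasing short pieces from stable ones. Thus the slope, log2[(x_heavy + p)/(x_gentle + p)]/log2(16), should be strongly negative after GC correction. Here p is the median of sample medians. This measures relative instability, not absolute occupancy.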